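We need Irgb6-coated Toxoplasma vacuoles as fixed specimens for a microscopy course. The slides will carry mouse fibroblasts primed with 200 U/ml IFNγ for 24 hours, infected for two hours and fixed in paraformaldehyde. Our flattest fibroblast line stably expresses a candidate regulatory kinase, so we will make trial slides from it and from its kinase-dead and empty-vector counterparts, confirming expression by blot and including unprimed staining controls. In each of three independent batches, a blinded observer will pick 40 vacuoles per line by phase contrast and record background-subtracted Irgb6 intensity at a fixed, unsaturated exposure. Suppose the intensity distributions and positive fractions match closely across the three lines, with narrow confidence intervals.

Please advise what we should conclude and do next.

What matters for the course is whether the flattest line shows Irgb6 coating as well as the alternatives do. The obvious risk is that its kinase alters recruitment, and close agreement with both the kinase-dead and empty-vector lines across three independent batches argues against any effect large enough to spoil a slide.

A false match seems unlikely. The blot covers loss of expression, the fixed, unsaturated exposure prevents bright vacuoles from being clipped to the same value, and the unprimed controls would expose staining unrelated to IFNγ induction. Blinded selection by phase contrast keeps the observer from favouring attractive rings. It may miss vacuoles that have already ruptured, but recognisable, intact ones are what students need to see.

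Strong priming and a two-hour infection could bring loading to a plateau, hiding an effect of the kinase at earlier times or lower IFNγ doses. That is a real limit on any claim that the kinase plays no part in Irgb6 regulation. It does no harm here, since the teaching slides will be made under the very conditions you tested, and a plateau would help make them consistent. A virulent parasite strain could suppress coating in all three lines alike, but you would already see that in the positive fractions and intensities you recorded, so it calls for no further experiment.

You can reasonably conclude that expressing the kinase makes no practical difference to Irgb6 coating under these conditions. Go ahead and prepare the course slides from the flat, kinase-expressing line, with the same priming, infection and fixation.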